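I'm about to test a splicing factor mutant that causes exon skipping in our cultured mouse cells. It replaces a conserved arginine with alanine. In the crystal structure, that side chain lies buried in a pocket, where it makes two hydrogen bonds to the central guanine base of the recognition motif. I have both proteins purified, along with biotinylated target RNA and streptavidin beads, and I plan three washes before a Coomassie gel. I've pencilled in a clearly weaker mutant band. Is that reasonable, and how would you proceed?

Yes, keep that prediction. Bands can stay near wild-type strength when a mutation removes one exposed backbone contact from a long, tight interface, especially with reagents well above Kd. Your arginine is buried and reads a base. Losing it is likely to cost substantial affinity and speed release during washing, so the ordinary expectation applies.

1. Compare melting curves to confirm that the mutant is folded.
2. Incubate equal amounts of each protein with the same batch of RNA beads. Include bare beads and an RNA lacking the motif to measure background.
3. Give every tube the same wash volumes and times, because longer washing increases losses.
4. Subtract background, normalize each eluate to its input, and repeat independently.
5. Interpret a reproducibly weaker band from folded protein as impaired binding to the motif.

Structure-based predictions have a mixed record across labs, and the exact loss depends on your concentrations. Check its size by titrating each protein against trace RNA in a gel shift.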